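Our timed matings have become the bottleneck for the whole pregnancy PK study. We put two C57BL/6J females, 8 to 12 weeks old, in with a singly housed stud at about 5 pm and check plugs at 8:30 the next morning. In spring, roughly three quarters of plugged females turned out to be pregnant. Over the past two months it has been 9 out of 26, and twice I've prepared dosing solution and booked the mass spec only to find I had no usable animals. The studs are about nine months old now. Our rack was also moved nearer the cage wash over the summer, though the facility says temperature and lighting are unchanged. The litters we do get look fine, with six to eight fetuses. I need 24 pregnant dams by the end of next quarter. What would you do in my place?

I'd move the rack and replace the studs now, since you haven't time to test them separately. My first suspect is cage wash noise and vibration causing early pregnancy failure, with ageing studs a close second, as males can keep plugging while their fertility falls.

Ask for a quiet spot and order eight to ten males aged 10 to 12 weeks. House them singly for a week or two, give each a practice mating, and rest them two or three days after each plug. Meanwhile, sort your 26 plugs by stud. Failures clustered on a few males implicate them, while continued failure with young males points to the environment.

Weigh females at plugging, leave them undisturbed with familiar cagemates, away from strange males, and reweigh at E7.5 and E10.5. A gain of about 2 g by E7.5 that keeps climbing usually means pregnancy. Confirm by palpation at E12.5 before making dosing solution or committing to the mass spec.

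For 24 dams you need 32 plugs at your spring rate and about 70 at the current one, so budget for 50 to 60 in weekly cohorts. Soiled male bedding three days before pairing helps bring females into oestrus. If fewer than half of the next dozen plugs take, buy confirmed timed-pregnant C57BL/6J dams and spread them across your groups.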